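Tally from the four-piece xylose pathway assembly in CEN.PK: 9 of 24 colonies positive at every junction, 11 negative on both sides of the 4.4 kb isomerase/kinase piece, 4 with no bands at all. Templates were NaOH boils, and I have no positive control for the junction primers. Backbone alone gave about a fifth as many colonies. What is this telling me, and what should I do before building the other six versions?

Your assembly works, and the nine positives validate the primers. The four blanks fit your backbone background, though failed boils look identical. The other eleven probably lack the 4.4 kb piece, because short PCR products carrying its homology tails replaced it, too little went in, or its ends were incomplete, which a gel won't show.

Run a few of those with primers in the two neighbouring pieces, where a short product confirms the dropout. Also rescue two positives into E. coli for whole-plasmid sequencing, and keep a correct one as your PCR control.

Check the ends by reamplifying the diluted piece with 20-base primers matching the outermost bases of its overlaps. If it fails while the control amplifies, remake it with another polymerase, such as PrimeSTAR GXL, and retest.

For the other six, gel-purify the large piece under blue light and use two to three times as many moles as backbone. Screen twelve colonies each, starting with that piece's junctions. Even your current rate would give about four positives per version.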